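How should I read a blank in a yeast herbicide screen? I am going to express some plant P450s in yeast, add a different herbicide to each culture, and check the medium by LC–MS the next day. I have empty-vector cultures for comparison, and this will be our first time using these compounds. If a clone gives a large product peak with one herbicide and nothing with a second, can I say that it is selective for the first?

Not yet. The peak shows that your enzyme works, but it does not show that this assay can reveal oxidation of the second compound. With some maize P450s, cultures turn over bentazon and give no detectable nicosulfuron product in the medium, although their microsomes hydroxylate nicosulfuron. Microsomes can miss activity too, as happens with certain wheat enzymes on pinoxaden.

If an enzyme is known to oxidize your second herbicide, run it in the same culture assay. Clear product from it, with none from empty vector, lets you report your clone as below the detection limit.

Otherwise, make microsomes. Use 250 µg of protein and 200 µM herbicide in 100 µL of 50 mM Tris-HCl, pH 7.5, with 1 mM NADPH, for 20 to 120 minutes at 28 °C. Include empty-vector and no-NADPH controls, stop with an equal volume of acetonitrile:hydrochloric acid (99:1), and analyze by LC–MS. Should that also be blank, check substrate stability and cell extracts. Hold off on claiming selectivity until you have done these checks.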